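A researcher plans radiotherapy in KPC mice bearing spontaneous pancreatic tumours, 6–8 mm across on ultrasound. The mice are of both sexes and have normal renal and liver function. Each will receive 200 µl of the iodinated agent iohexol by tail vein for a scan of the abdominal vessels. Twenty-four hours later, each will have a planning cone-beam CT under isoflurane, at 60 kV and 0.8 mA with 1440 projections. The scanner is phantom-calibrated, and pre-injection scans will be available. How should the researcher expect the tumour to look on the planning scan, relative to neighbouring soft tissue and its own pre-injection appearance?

The tumour's appearance depends on its native attenuation and on how much iodine remains at the time of scanning. Unenhanced pancreatic tumour attenuates much like bowel wall, spleen and muscle, so any useful distinction would have to come from iohexol surviving for a day.

The first step is clearance. Iohexol is a small, water-soluble molecule with little protein binding, which distributes through extracellular fluid and leaves by glomerular filtration. Its plasma half-life in mice is on the order of tens of minutes. Even allowing a full hour, twenty-four half-lives leave essentially nothing circulating. Iodinated contrast can itself injure kidneys, and anaesthesia can reduce renal perfusion, but one dose in animals with normal function is unlikely to delay elimination enough. The isoflurane given for planning arrives after clearance is complete.

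The second step is retention within the tumour. KPC tumours are poorly perfused and rich in stroma, so contrast enters and leaves slowly, which can produce delayed enhancement over minutes to a few hours. However, iohexol does not bind collagen appreciably or accumulate in macrophages as particulate agents do. Once plasma levels fall, it diffuses back out. Traces might linger in a necrotic or cystic pocket, but visible enhancement on cone-beam CT requires something approaching a milligram of iodine per millilitre or more.

The third step is whether the acquisition could reveal such traces. A 60 kV beam is well suited to iodine, and 1440 projections help limit noise, but scatter and respiratory motion still obscure small soft-tissue differences. Phantom calibration makes the two scans comparable without adding contrast.

The researcher should therefore expect, with high confidence, a tumour that is approximately isodense with neighbouring soft tissue and essentially unchanged from its pre-injection appearance. A mass of 6–8 mm may displace organs or be partly outlined by fat and bowel gas, as it would have been beforehand, but the previous day's injection will not provide a usable margin for contouring.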